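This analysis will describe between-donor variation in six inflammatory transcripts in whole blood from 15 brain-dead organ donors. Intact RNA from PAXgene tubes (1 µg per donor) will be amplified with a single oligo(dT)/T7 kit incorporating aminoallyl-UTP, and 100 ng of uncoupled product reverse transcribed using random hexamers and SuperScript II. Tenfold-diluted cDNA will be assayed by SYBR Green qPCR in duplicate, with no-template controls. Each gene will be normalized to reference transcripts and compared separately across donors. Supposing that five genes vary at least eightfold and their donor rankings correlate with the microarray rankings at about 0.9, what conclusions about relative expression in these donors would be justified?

This result would justify concluding that five of the six transcripts differ substantially in relative abundance among these donors, and that qPCR and the microarray largely agree on which donors are high and which are low.

The step most worth weighing is amplification, because oligo(dT)/T7 reactions favour 3′ sequences and copy some transcripts more efficiently than others. To create the observed spread, however, that bias would have to differ severalfold between donors for the same gene. All samples start with the same ample amount of intact RNA and pass through the same kit, so gene-specific bias will largely cancel when each gene is compared across donors. The same holds for any effect of the small, uncoupled aminoallyl groups, which reverse transcriptase can read through, and random hexamers are suitable primers for the antisense product. An eightfold range is about three PCR cycles, well beyond the few tenths of a cycle expected between duplicates.

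Provided that duplicates agree and no-template controls are clean, we will report each gene's normalized expression by donor, its fold range and its rank correlation with the array. The sixth gene will be reported with whatever range and agreement it shows. The five will be described as showing marked between-donor variation in whole-blood expression in this group of 15, with donor rankings supported by both measurement methods.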